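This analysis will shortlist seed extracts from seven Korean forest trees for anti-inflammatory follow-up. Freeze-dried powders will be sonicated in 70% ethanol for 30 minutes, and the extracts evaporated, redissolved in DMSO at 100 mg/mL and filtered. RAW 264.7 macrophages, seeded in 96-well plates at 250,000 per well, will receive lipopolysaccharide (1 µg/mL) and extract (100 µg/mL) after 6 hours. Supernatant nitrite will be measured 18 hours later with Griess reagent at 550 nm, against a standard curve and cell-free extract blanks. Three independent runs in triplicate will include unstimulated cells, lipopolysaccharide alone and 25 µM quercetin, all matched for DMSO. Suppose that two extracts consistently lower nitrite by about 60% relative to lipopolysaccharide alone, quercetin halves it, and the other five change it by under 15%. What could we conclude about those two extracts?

A macrophage in this assay settles for six hours among 250,000 cells, a crowded well in which nutrients fall and acid accumulates. It then meets lipopolysaccharide, about 0.1% DMSO and the extract together. Over the next few hours it must signal, transcribe and translate inducible nitric oxide synthase, and it must then stay metabolically active overnight to supply that enzyme with arginine and NADPH. The Griess reading records the accumulated product, but says nothing about the cell's condition.

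That matters because ethanolic seed extracts can contain saponins, tannins, fatty acids and other defensive compounds. A cell whose membrane is breached in the first hour, or whose mitochondria fail by the fourth, makes little nitrite, just like a healthy cell whose inflammatory signalling is blocked. Early loss of roughly 60% of the functioning cells would explain the whole effect, and that is quite plausible for a crude extract at 100 µg/mL. It would also recur in every run. Quercetin shows that the assay responds, and the five inactive extracts argue against a general processing artefact, but neither establishes that cells survive these two extracts.

The released nitric oxide could also be scavenged, or colour development could be suppressed by reducing compounds. Extract blanks correct for added colour but cannot reveal lost signal. This is less likely to explain the full decrease, and spiking nitrite into extract-containing medium would check the detection step.

The supportable conclusion is that the two extracts lower measured nitrite, with anti-inflammatory activity and cytotoxicity still unresolved. Before shortlisting, they need a dilution series with viability measured in the same stimulated wells at 18 hours, preferably by ATP content or live-cell counts, since plant reductants can distort tetrazolium assays. An extract merits follow-up if nitrite falls at concentrations that leave viability near 90% or more of the lipopolysaccharide control.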